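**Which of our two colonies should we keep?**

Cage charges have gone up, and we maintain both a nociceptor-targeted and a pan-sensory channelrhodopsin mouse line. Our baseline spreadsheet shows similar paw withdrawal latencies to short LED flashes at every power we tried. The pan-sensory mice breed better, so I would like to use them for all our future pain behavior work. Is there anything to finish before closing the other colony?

**Best answer:** Keep both until you have compared them under slowly increasing light. Your decision assumes that they are interchangeable, but flashes force a synchronized volley that can make different afferent populations produce similar reflexes. With gradual activation, nociceptor-targeted mice may withdraw predictably while a single pan-sensory mouse responds early on one trial and much later on the next.

Clamp the LED and raise its intensity linearly from zero over 15 s, ending at withdrawal. Pick one peak for both colonies that gets the faster line moving in around 1–2 s. Collect seven or more ramps per animal, counterbalancing with flashes and resting at least two minutes between trials.

For every mouse, work out the median latency and SD divided by mean, then compare the colonies on both. Count trials without withdrawal as censored, and report how many there were. Rule out heating with opsin-negative mice and lost illumination with video.

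If either measure separates the lines, one cannot simply replace the other. The supporting evidence is narrow, so decide from your own animals.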